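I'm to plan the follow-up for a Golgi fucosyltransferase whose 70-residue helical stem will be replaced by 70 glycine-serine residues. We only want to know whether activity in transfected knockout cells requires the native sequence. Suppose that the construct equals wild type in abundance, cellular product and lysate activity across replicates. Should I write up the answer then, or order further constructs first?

This substitution alters shape along with sequence, and that gives me pause. Whenever a change disturbs two properties, harm done through one can be mistaken for a need for the other. With helical stems, a flexible linker of equal count can be too long, losing activity that one half its size preserves. A weak result would therefore call for a length series, judged by its best member.

But that error needs a defect to misattribute, and in the case I'm considering there is none. The native sequence is gone and the enzyme works fully. If a shorter linker also worked, I'd reach the same conclusion. If it failed, the successful construct would still stand.

One full rescue is enough. I'd order nothing further, and report that the native stem sequence is unnecessary for activity under these expression conditions.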